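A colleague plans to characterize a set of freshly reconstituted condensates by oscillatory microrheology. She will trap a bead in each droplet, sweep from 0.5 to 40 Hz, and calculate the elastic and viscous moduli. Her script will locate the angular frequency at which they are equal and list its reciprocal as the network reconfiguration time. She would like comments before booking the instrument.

The measurements are suitable, but the script could understate how slowly her samples relax. In some condensates, that reciprocal sits nearer the faster of two times separated by a factor of five or more. A fast-mode viscosity above about one quarter of the slow-mode viscosity is enough. Neither overall viscosity nor the presence of folded domains tells her which samples are affected.

She should fit the real and imaginary parts of

G′ + iG″ = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁)

together, and then repeat with a single term. If the fast time τ₀ cannot be distinguished from zero, its term becomes the purely viscous iωη₀.

Her original number stands if one term is enough or a well-determined τ₁ matches it. When two terms clearly win and τ₁ is much longer, she should give τ₁ with its error, alongside τ₀ and η₀/η₁. A τ₁ that exceeds about 0.3 seconds, her window's limit, or changes upon omitting the bottom frequency or two needs slower oscillations or the description "apparent."

I recommend booking the instrument and adding both fits to the script.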